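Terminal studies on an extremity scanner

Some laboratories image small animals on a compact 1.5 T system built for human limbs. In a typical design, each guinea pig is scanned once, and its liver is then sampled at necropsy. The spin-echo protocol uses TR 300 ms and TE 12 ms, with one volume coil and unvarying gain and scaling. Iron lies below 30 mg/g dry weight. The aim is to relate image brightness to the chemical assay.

A reference tissue improves precision only when the shared variation it cancels outweighs the independent variation it brings. On a steady instrument at short TR, muscle can fail this test, whatever the sampling schedule. Begin, therefore, by regressing the natural logarithm of assayed iron on average liver brightness itself. Exponentiating the fitted line gives the concentration.

This preference has little direct validation across instruments, so compare its residual scatter with that from liver divided by muscle. Any change of coil, gain, scaling or scanner makes the brightness calibration unusable.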